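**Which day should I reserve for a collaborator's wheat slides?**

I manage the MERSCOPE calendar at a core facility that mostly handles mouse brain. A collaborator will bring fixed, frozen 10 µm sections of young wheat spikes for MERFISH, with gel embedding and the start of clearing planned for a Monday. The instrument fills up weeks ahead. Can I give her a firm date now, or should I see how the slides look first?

Reserve a firm date between Wednesday and Saturday. A workable timetable is proteinase K clearing at 47 °C from Monday to Tuesday, followed by one to four days in enzyme-free clearing buffer at 37 °C.

Unlike mouse brain, these wheat sections stay visible through days of clearing and still produce good data, so a booking that depends on transparency would keep slipping.

Ask her to include spare sections to choose among after imaging, because capture differs between replicates. On the day, check autofluorescence, confirm nuclear DAPI staining, and start the run as booked.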